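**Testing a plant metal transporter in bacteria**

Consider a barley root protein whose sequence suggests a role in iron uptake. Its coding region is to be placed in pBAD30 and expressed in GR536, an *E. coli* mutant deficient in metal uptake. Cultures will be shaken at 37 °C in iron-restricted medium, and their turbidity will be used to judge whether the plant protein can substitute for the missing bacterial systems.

Most people would begin by comparing the construct with empty pBAD30. Here that can make an irrelevant gene look functional. GR536 harbours prophage ϕ80, and the empty vector promotes early lysis and can raise phage titres a thousandfold or more. Prophage induction is the likely cause of death, although the molecular mechanism is unknown. Because an unrelated insert can reduce the lysis, better growth need have nothing to do with iron.

The proper references are plasmid-free GR536 and pBAD30 that either carries an unrelated gene or lacks its cloning site. Some lysis may persist with these plasmids. An inactive mutant of the barley protein is a valuable addition.

Grow the candidate and every control in restricted and replete media without antibiotic. Measure OD600 at intervals of about six minutes, and use a linear axis so that dips below about 0.25 are visible. Conclude that the barley gene complements only when it surpasses the controls specifically under iron restriction, and reserve the word transporter until uptake has been measured.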